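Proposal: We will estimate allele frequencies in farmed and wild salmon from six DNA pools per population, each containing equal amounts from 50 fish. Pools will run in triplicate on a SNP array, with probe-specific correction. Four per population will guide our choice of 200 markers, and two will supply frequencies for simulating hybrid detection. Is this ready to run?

Review: Sample size is the customary objection, but 300 fish per population is ample. My concern is that the panel is chosen and tested through the same kind of measurement. Whatever that measurement overlooks is missing both times, so agreement reassures too much. A narrow X-ray beam on a leaf gives usable spectra only where metal is plentiful, so hotspots and supposed background can match while both miss dilute tissue.

Your pools probably overlook rare shared alleles. Even corrected pool frequencies can inflate Fst, and the reserved pools would then promise better hybrid detection than you will get.

Before simulating, type some pooled fish individually and calculate panel Fst both ways against the same comparison population. Replace pooled frequencies of 0 and 1 with 0.025 and 0.975 to start, then shift the populations toward each other until panel Fst falls by at least the measured excess.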